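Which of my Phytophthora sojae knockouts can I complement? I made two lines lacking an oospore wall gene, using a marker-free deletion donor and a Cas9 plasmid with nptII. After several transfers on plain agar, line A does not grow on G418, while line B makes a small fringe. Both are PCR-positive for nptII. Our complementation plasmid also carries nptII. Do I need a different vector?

Line B's fringe is the warning, because residual resistance can produce many false positives. Line A is promising despite its PCR band, since fresh nptII can still confer resistance when the resident copy is fully silent. Confirm no growth on 50 μg/ml G418 and no nptII transcript by RT-PCR, using actin and a resistant line as controls. Evidence for reuse is limited, so also check that A's protoplasts, given no plasmid, regenerate well without drug but yield nothing on G418. If A passes, keep your vector and select at that concentration.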